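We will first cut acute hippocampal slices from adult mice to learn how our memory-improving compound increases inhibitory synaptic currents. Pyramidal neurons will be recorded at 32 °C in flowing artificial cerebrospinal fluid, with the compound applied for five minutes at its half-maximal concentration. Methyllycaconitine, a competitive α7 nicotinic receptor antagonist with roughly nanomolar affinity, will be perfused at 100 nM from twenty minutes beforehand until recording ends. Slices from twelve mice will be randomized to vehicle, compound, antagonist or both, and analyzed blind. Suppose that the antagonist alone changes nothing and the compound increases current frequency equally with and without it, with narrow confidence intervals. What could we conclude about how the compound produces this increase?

A competitive antagonist can be outcompeted, so the first question is whether your compound could still activate α7 receptors with methyllycaconitine present. At 100 nM against an affinity near 1 nM, the antagonist raises the agonist concentration needed for a given response about a hundredfold. You are applying only a half-maximal concentration, so in a simple binding model the response would fall from 50% of maximum to about 1%. Even with tenfold less antagonist inside the tissue, it would fall to about 8%, a loss your narrow intervals would expose. An allosteric potentiator should not escape either, since it depends on acetylcholine or choline binding at the blocked site.

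Slow penetration could leave receptors unblocked, but twenty minutes of perfusion at 32 °C is ample for the depths at which neurons are normally patched. The antagonist also stays on throughout, so the block cannot wash out. Its lack of effect alone is no sign of failure, because α7 receptors need contribute little to resting inhibitory activity in a slice.

These receptors also desensitize readily, so might the compound work by silencing them? If so, the antagonist alone should have raised the frequency and left the compound less to add, and neither happens. A ceiling hiding a partial block is similarly unlikely, since a half-maximal response has room to move in both directions.

You could therefore conclude, with good confidence, that the compound increases inhibitory current frequency through a mechanism that does not require α7 receptor activation under these conditions. Any α7 contribution would have to be small enough to fit within the confidence interval for the difference between its effects with and without antagonist. The result would leave open which target is responsible, whether interneurons fire more or their terminals release GABA more readily, and how the compound improves memory in the animal. The design supports that reading, so go ahead as planned.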